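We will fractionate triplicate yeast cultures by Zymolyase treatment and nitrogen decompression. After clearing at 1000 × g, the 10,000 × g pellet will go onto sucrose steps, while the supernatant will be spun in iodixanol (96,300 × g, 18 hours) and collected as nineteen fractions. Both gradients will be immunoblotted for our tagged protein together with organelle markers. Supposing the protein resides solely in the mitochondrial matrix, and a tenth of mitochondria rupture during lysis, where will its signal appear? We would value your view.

Intact mitochondria pellet at 10,000 × g, whereas ruptured ones release soluble matrix proteins into the supernatant. Breakage and gradient shape may vary between runs, but markers are blotted from the same fractions and would shift with the protein. Such variation could move a peak slightly without changing the assignment, and triplicates will show its extent.

Roughly nine-tenths of the recovered signal should therefore band with mitochondrial markers on the sucrose steps. Roughly a tenth should appear in the soluble iodixanol fractions, overlapping cytosolic markers and tracking any soluble matrix marker. That minor pool is the expected leakage and does not indicate a second location.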